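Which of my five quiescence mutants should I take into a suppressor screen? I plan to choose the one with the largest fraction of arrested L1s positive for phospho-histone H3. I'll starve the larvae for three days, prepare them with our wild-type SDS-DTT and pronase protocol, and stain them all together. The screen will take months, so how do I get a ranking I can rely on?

Your ranking depends on antibody getting into every mutant, and the wild-type digestion could leave one falsely negative. Strains may need roughly 7 to 30 minutes, though support for that is anecdotal. Run blinded pilots on two days with duplicate pellets of matched size and age. Examine drops every few minutes, starting before minute 7, and add nine volumes of egg buffer when fragments and single cells begin climbing. Fix one time only if the pilots agree. Choose your mutant once a control antibody stains internal cells in all five.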